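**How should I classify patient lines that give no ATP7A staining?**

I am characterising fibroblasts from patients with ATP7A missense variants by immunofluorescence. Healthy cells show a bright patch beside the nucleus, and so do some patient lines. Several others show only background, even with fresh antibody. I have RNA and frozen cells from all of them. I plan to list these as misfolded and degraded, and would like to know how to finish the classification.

**Best answer**

Run a Western blot before calling any of them degraded. Endogenous ATP7A is visible mainly because it is concentrated in the trans-Golgi network (TGN). Even wild-type protein becomes very faint when copper disperses it, so a normal amount of protein can look like a null. If the transcript is normal, suspect failed Golgi localisation first.

1. Stain with a Golgi marker after copper chelation with bathocuproine disulphonate and, separately, after copper loading. Include healthy and ATP7A-deleted cells. Golgi signal that disappears with copper indicates regulated trafficking, and signal that persists indicates trapping. Record lines that are blank in both conditions as unresolved.

2. Blot every unresolved line beside the same controls. This step matters most, because a lysate reports protein wherever it was in the cell. A normal band means that ATP7A is present but fails to concentrate in the TGN.

3. If the band is weak or missing, quantify the transcript and sequence RT-PCR products spanning the affected exon. You need both, since an apparent missense change can cause exon skipping without lowering total RNA.

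4. Suspect instability when protein is low despite normal RNA. Grow cultures at 30 °C and 37 °C and compare them on one blot. More protein at 30 °C supports a folding defect.

5. Test function by expressing the variant cDNA in yeast lacking the copper pump Ccc2. Check expression, then growth under iron limitation. Because cDNA bypasses splicing, rescue does not prove that the patient's cells make active protein.

The expectation of dispersal rests on few lines, so let your blot decide each case. Confirm any claim of vesicular or plasma membrane residence by fractionation or surface labelling. The reasoning may not hold for truncating variants, overexpression or more sensitive imaging, and these categories do not establish a patient's prognosis or response to copper treatment.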